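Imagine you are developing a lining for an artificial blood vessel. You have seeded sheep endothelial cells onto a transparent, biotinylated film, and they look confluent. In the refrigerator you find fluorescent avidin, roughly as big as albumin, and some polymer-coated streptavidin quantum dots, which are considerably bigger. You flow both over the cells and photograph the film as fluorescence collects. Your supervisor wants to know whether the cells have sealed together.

Most of us would expect a good seal to exclude the big dots, but that assumes both probes squeeze between cells. Size ranks only probes that share a path. These dots seem to go through the cells themselves, and their apparent permeability at rest can be roughly fourfold that of avidin. You could reject a perfectly good lining! So lay your photographs over the cell outlines first. Glowing borders indicate junctions, while glowing cell bodies suggest passage through cells, or retention inside them. The evidence is narrow, so check this in your sheep cells, and judge the seal with the protein.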